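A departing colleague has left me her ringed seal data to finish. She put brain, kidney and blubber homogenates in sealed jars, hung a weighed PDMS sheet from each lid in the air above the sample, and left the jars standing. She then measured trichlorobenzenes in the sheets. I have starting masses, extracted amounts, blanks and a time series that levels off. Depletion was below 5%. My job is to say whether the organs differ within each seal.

My first question is whether anything besides the polymer contributed analyte to these extracts. When sheets lie in homogenate, they soak up lipid and the contaminants dissolved in it. That uptake can vary twofold or more among organs and cannot be predicted from fat content, so immersed sheets each need a correction from their own weight gain.

These sheets, however, hung above the samples. Trichlorobenzenes are volatile enough to cross the air gap, whereas storage fats and membrane lipids are not. With no contact, the lipid had no route into the silicone. I therefore have no need for final weights, and applying typical organ gains would only introduce an error.

I will do the ordinary calculation, subtracting the blank from each extracted amount and dividing by the sheet's starting mass. The plateau supports equilibrium, and the low depletion means that sampling barely disturbed the tissues. Next I will form organ ratios for each seal and see how consistent they are across animals. I can read those ratios directly as ratios of chemical activity.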